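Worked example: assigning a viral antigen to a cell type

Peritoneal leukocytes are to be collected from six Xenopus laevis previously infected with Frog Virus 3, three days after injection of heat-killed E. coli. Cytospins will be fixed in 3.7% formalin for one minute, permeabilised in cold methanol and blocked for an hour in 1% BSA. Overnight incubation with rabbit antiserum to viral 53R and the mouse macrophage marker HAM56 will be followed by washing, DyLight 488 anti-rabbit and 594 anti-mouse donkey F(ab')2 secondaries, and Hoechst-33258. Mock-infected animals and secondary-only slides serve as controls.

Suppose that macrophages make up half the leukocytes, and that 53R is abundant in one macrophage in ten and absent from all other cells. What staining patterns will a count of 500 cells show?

I'll do the arithmetic first, then ask whether the stains would report it faithfully. Half of 500 cells gives 250 macrophages, and a tenth of those gives 25 containing 53R.

The injected E. coli give me pause. Whole rabbit antiserum can contain antibacterial antibodies, so phagocytes holding bacterial remnants might turn green without containing viral protein. To distort the count, that material would have to remain bright enough after three days of digestion, at the working antiserum dilution, to be confused with abundant 53R. Some phagosomal specks are plausible, but I would expect strong staining of viral assembly sites and cytoplasm to stand out from them. The mock-infected frogs, given the same E. coli injection, test exactly this and set the threshold for green. Secondary-only slides would not reveal it.

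I also wonder whether HAM56 will be detected properly, since it was raised against human macrophages and is an IgM. It does cross-react with Xenopus macrophages, and ordinary anti-mouse secondaries against heavy and light chains recognise IgM through its light chains. Losing the red signal would take a strictly IgG-specific secondary, and nothing here indicates one.

Lastly, macrophage Fc receptors might capture antibody and create false double positives. The F(ab')2 secondaries cannot bind that way, and fixed, methanol-treated frog receptors are unlikely to retain enough of the mammalian primaries to rival an abundant antigen. The mock-infected cells cover this too.

I therefore expect about 25 cells that are both red and green, about 225 that are red only, and about 250 showing only their Hoechst-stained nuclei, with essentially none green without red. The two colours need not overlap within a cell. Thus about 5% of all leukocytes, or 10% of macrophages, will be 53R-positive, and the antigen will be correctly assigned to macrophages.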